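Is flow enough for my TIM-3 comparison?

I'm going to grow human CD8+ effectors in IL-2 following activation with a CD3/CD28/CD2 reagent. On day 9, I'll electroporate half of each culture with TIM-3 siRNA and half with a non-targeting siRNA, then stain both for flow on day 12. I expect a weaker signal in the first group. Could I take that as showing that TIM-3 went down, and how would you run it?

Yes, ordinary surface staining will do this job.

It can mislead when people compare early and late stages of these cultures. From day 4 to day 14, surface TIM-3 decreases although mRNA normalized to 18S and total protein normalized to actin increase, and late effectors have more of their protein inside. That comparison calls for a blot beside the flow data.

Your two groups come from one culture and will be the same age when stained. For TIM-3 knockdown against control siRNA in these effectors, surface staining gives the right direction. I would run it like this:

1. Electroporate matched cell numbers with the same siRNA concentration and pulse settings. Return both groups to the same medium and feeding schedule.
2. Harvest them together on day 12, count them, and wash equal numbers in cold staining buffer.
3. Stain with a viability dye according to its instructions. Prepare compensation controls and a tube with everything except the TIM-3 antibody.
4. Add PE-conjugated F38-2E2 at 5 µL per test and leave the tubes on ice, in the dark, for 30 minutes.
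5. Wash, then acquire both groups in one session with identical settings.
6. Gate on live single cells and take the median PE fluorescence of that whole population. Gating on TIM-3-positive cells first would discard those with the strongest knockdown.
7. Subtract the background from each median. For each donor, calculate the percent reduction as 100 × (1 − TIM-3 siRNA signal ÷ control siRNA signal).
8. Show the overlaid histograms and the paired donor values, and describe the number as the reduction in surface TIM-3.

If the targeted cells are consistently dimmer than their controls, accept that the knockdown worked and move on to your next experiment.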